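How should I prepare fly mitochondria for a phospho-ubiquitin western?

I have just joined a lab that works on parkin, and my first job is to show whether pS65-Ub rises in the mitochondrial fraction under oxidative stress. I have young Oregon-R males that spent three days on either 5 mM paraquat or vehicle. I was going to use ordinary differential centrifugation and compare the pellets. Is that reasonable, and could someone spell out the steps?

Yes, ordinary fractionation suits this experiment. The case where it misleads is the untreated parkin-null fly, in which the mark builds up chronically on grossly swollen, disrupted mitochondria. Those probably do not spin down with the healthy ones, so you would use detergent lysate of whole animals there. Oregon-R is wild type and your signal is induced by paraquat, which mitochondrial fractions capture well.

1. Collect equal numbers of age-matched flies per condition, with about 50 per sample as a starting point. Use separate vials as replicates.
2. Chill an isotonic, detergent-free buffer, such as 250 mM sucrose, 10 mM Tris pH 7.4 and 1 mM EGTA. Add protease, phosphatase and deubiquitinase inhibitors just before use to preserve the mark.
3. Homogenise gently on ice in about 1 mL, giving each sample the same number of Dounce strokes.
4. Centrifuge at 800–1,000 × g for 5 minutes at 4 °C. Move the supernatant to a clean tube, and repeat if cuticle carries over.
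5. Centrifuge that supernatant at 10,000 × g for 10 minutes at 4 °C to collect the mitochondria. Save some of the liquid as a cytosolic comparison.
6. Wash the pellet in isolation buffer and spin it down again.
7. Dissolve it in a small volume of RIPA with the same inhibitors, clear it and measure the protein concentration.
8. Run equal amounts, such as 30 µg, in LDS sample buffer. Transfer, stain for total protein and probe for pS65-Ub.
9. Divide each lane's antibody signal by its total-protein signal, and compare paraquat with vehicle. Check the enrichment using mitochondrial and cytosolic markers.

Expect a clear signal after paraquat and little or none with vehicle, since basal amounts in young flies are generally too low for a western. The antibody can pick up unrelated bands, so include paraquat-fed Pink1 nulls to identify them.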